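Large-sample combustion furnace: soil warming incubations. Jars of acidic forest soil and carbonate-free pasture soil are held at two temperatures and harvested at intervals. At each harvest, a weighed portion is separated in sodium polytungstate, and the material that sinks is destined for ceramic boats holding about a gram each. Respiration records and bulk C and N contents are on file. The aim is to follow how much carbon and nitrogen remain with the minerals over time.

1. Run the polytungstate powder alone first, and use a batch with negligible C and N. Ordinary grades can carry enough nitrogen to push recovery above 100%.
2. Draw off all the liquid you can, then stop without adding rinse water. Washing frees organic matter from sodium-loaded soil, and spinning harder cannot retrieve what has dissolved. Three rinses may take about a tenth of the soil's carbon. The loss varies among soils and could be mistaken for a difference in decomposition.
3. Dry the pellet and any transfer water at about 50 °C to constant mass. Record that mass, salt included.
4. Mill the entire cake so that each boat contains the same mixture.
5. Multiply the furnace's concentration by the recorded mass and divide by the dry soil mass separated. Both terms include salt, so no correction is needed.
6. Add the light pools and compare with that harvest's bulk soil to detect loss or contamination.
7. Consult the operator before loading, because the residue's effect on furnace wear is not established.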